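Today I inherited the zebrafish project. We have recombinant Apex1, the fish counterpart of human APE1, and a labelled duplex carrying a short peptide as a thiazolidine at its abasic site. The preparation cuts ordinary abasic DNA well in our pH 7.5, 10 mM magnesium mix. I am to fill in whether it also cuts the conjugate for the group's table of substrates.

A blank gel in our mix would settle little. Human APE1 barely cuts this kind of adduct there even at micromolar levels, yet about 20 nM saturates a slow incision at 0.1 mM MgCl2 and pH 6.8, mainly because magnesium is lower. I can't assume the fish protein matches, so I'll titrate it in both buffers and lengthen incubations once the rate levels off.

I'll enter "substrate" if adduct loss exceeds enzyme-free controls and a 3′ label reveals a slower, peptide-bearing fragment. "Resistant" requires failure in both buffers despite plentiful enzyme and time, with ordinary abasic DNA cut. Either entry will name the buffer.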